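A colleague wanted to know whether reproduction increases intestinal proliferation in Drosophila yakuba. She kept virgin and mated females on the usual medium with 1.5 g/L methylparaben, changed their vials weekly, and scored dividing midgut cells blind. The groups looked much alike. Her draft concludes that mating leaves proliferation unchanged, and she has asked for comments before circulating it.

The conclusion needs evidence that the virgins were unstressed. Food without larvae can become coated in microbial slime, which drives gut proliferation and may lift controls to the mated level. Blind scoring cannot correct that.

She should examine virgin vials daily for a sticky sheen. If it develops, she should repeat with 3 g/L methylparaben, equal solvent and transfers every day or two in both groups. This dose is only an experience-based starting point, so survival and laying need checking. If virgin counts fall and a difference emerges, the original housing probably concealed it.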